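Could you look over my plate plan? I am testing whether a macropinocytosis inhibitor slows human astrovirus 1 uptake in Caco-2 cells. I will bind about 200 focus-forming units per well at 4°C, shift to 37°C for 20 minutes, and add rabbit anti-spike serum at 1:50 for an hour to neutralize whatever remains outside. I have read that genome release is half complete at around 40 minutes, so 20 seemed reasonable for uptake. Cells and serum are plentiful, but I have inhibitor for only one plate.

The time a virus takes to escape antibody belongs to the virus, cells and stopping procedure together, and it can far exceed the genome release time. With your virus and a polyclonal serum, expect half-escape at about two hours. At 20 minutes, your controls may have too few foci to reveal inhibition.

First, run a plate without inhibitor. Fix the serum dilution, exposure time and temperature, and add serum after 0, 30, 60, 120, 180 and 240 minutes of warming. Confirm that time zero leaves almost no foci, since survivors suggest weak neutralization or premature warming.

Next, divide each count by its matching no-serum count and interpolate the time that gives 0.5. Sample earlier if the 30-minute value already exceeds that, and later if counts are still climbing.

Finally, run your inhibitor plate at that time, giving drug and vehicle their own no-serum wells. Slower entry will lower the ratio.

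If you cannot calibrate, warm for two hours. That estimate rests on little evidence and your serum may differ, so the extra plate is worthwhile.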